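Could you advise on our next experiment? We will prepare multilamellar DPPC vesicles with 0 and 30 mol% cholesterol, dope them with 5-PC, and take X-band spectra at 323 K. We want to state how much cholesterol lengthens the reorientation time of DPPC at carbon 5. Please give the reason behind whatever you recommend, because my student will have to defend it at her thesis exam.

Simulate both labelled bilayers, and fit order and time separately to the P2 autocorrelations of matched axes: the cross products of the probe's N–C bonds and of DPPC's carbon-5 C–H bonds. In simulations, cholesterol slows 5-PC about twofold, yet orders the host while barely changing its effective time. Results differ between labs, hence this check.

The cause is unsettled. Hydrogen bonds to cholesterol may slow the probe, though unlabelled lipids form similar ones. Alternatively, averaging or short runs may hide host slowing. Either way, don't transfer the probe's factor if the host's differs beyond error.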